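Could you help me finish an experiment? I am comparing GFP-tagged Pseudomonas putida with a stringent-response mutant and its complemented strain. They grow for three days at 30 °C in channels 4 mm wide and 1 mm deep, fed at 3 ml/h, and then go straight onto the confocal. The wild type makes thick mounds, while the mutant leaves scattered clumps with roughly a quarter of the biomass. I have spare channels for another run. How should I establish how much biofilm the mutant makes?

Flush every channel identically at a higher flow rate before the final imaging, then check that the remaining clumps are alive.

Wall shear stress is about 6μQ/(wh²), using viscosity, flow rate, channel width and depth. Yours is only about 1 mPa, which can leave settled cells in place to be counted as biofilm. If half your mutant's signal were loose and the wild type held firm, the apparent fourfold defect would really be eightfold. More replicates would repeat that error.

1. Raise the flow stepwise in spare wild-type channels. Choose a rate and duration at which drifting cells disappear and biomass levels off without mounds tearing away. There is no universal setting.
2. Record GFP stacks at marked positions in each experimental channel.
3. Apply the chosen flush to all three strains with complete medium at 30 °C. Note the duration and the flow in ml/h, since pump speeds do not transfer between tubing sizes.
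4. Image the same positions. Divide biomass afterwards by biomass beforehand to get the retained fraction.
5. Return to 3 ml/h and stain with SYTO 9 and propidium iodide, because SYTO 9 alone also labels dead cells. Measure retained biomass and the membrane-damaged fraction, and look for filaments, which suggest inhibited division.
6. Confirm that the wild type stayed intact, that the mutant grows planktonically in this medium, and that complementation restores biofilm that withstands the flush.

Call clumps that wash away loosely associated cells. Viable clumps that stay support a claim of reduced biofilm formation. Your existing images show residual aggregates whose attachment was untested.

The evidence for this bias is qualitative, so let your paired images show its size. Flushing can also remove real but fragile biofilm, so report the earlier measurements too if weak attachment interests you.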